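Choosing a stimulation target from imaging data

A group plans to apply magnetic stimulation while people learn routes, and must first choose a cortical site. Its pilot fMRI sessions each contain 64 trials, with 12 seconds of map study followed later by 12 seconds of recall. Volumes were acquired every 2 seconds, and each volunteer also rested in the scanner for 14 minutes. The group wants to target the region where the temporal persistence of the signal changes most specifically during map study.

A quick ranking could send the coil to the region most affected by data handling. Estimating persistence during study requires joining its brief episodes, and joining generally raises the Hurst exponent, H, above that of the unbroken run. The rise can be a few tenths, enough to approach similarly segmented rest. A map of study minus whole run mixes this shift with any effect of learning. Candidates should instead be ranked on contrasts between series assembled alike.

Begin by extracting six volumes from each study onset in every region. Concatenate them in trial order to obtain 384 points, and do likewise for recall. Divide rest into six-volume pieces, shuffle the pieces and concatenate 64 of them.

Next, perform detrended fluctuation analysis. Subtract each series' mean and form its running sum. Split this into windows of s points, subtract a fitted quadratic from each, and take the root mean square of the residuals, F(s). Repeat over window sizes, then average the curves across sessions by region and condition. Fit log F(s) = H log s + c over one range of small scales where all conditions are linear.

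Before ranking, confirm that randomly reordering individual points yields H near 0.5. Reordering entire pieces may leave it high. The spectral exponent should be roughly 2H − 1, although nonstationarity can spoil the agreement.

Now calculate study minus recall and study minus segmented rest for each region, and shortlist sites that stand out on both. Retain negative differences, since a strongly engaged region may keep a low exponent despite joining. Near-identical cortical averages are no reason to abandon the search, as they can conceal large local contrasts.

The shortlist reflects short-scale signal structure, including contributions from neighbouring events. It does not establish long-range memory during study, and only the stimulation experiment can show whether a site matters for learning.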